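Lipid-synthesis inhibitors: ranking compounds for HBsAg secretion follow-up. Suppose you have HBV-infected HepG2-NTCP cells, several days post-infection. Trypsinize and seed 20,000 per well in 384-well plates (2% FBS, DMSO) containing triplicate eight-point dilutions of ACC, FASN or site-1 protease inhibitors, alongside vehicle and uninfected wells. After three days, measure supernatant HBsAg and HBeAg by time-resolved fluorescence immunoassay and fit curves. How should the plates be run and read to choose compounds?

Let's walk through what touches these cells. Trypsin clips surface NTCP, but infection is already established, so entry no longer matters. DMSO affects growth and HBV expression, so we match it across wells. Serum supplies lipids that could bypass the inhibitors, but 2% limits that rescue and is common to every well.

The inhibitors could also sicken freshly seeded cells, particularly at the top doses. Would that fool us? Dead, detached or poorly translating cells would make less HBeAg as well as less HBsAg, and we measure both from the same well. HBsAg leaves as a lipid-containing particle, whereas HBeAg is a soluble secreted protein. To mimic a selective block, general toxicity would have to cut one severalfold while sparing the other, which is unlikely.

So we can run the plates as planned, seeding washed cells in fresh medium and keeping both assays in their linear ranges. We subtract uninfected background, normalize each antigen to vehicle and compare the curves. We choose compounds with potent, deep HBsAg suppression across concentrations where HBeAg stays near control, and set aside those lowering both together as toxic or nonselective. Viability and intracellular HBsAg measurements then belong in the follow-up, to establish whether secretion itself is blocked.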